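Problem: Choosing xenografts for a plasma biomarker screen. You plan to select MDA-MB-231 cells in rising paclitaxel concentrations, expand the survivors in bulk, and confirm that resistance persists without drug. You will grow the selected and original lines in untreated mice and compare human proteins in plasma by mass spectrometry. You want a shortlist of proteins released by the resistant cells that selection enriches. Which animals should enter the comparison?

The usual choice is every animal with a suitably sized tumor, labeled by the line injected. That assumes the tumors contain the enriched cells. When MDA-MB-231 is selected for invasion, the trait lasts for months, yet almost all tumors grow from leftover cells genetically resembling the parent. The enriched cells may be poor tumor formers, or their neighbors may outcompete them. If paclitaxel selection behaves similarly, your shortlist would describe the wrong population.

1. Before injecting, find a marker separating enriched from parental-like cells. DNA content works if ploidy differs. With no natural marker, consider barcoding characterized clones first.
2. Measure both shares in the inoculum and in every plasma donor's tumor, along with any metastasis you will interpret. This comparison determines what each plasma sample represents.
3. For DNA content, mince and dissociate tissue in 0.1 M citric acid with 0.5% Tween-20. Filter at 50 µm and add six volumes of 5 µM DAPI in 0.4 M Na2HPO4. By flow cytometry, express each G1 peak position as a ratio to diploid human lymphocytes.
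4. Gate out doublets and mouse stroma, remembering that both mouse and tumor peaks can fall below the lymphocyte peak. Ignore shifts inside the coefficient of variation, roughly 2–4%.
5. Since matching peaks can conceal a mixture, sort distinct peaks, identify a copy-number difference, and check the tumors for it.
6. If enriched cells are depleted, try cloning or purifying them, retesting resistance, and implanting them separately. Parental-like ancestry does not itself mean that a tumor is drug-sensitive.

Freeze plasma from each mouse individually until its tumor is typed. Analyze mixed tumors with their measured shares, and set untyped animals aside. Build the shortlist by comparing the controls with only those mice whose tumors retain the enriched population.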